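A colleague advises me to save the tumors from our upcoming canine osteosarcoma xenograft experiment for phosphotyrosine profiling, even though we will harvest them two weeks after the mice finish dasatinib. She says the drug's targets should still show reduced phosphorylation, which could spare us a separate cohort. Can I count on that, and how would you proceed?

Not yet, but do save them. The decrease lasts one to three weeks in chemoresistant triple-negative breast xenografts after three weeks of intraperitoneal dasatinib at 12.5 mg/kg per dose, while your tumors need a quick check. Immunoblot a few beside vehicle tumors of similar size, probing Src's activation site (human Y419), total Src, and both forms of one substrate. If phospho-to-total ratios drop, go ahead with profiling. If totals drop in step, investigate protein abundance and cell composition. If nothing drops, collect tumors within hours of a dose.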